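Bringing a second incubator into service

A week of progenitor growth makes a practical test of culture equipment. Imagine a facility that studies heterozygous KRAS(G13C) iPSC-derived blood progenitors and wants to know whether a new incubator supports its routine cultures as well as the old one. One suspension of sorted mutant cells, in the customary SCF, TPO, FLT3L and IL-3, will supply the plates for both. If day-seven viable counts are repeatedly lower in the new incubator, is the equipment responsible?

Yes. IL-3 complicates comparisons between genotypes: these mutants cycle more and die less than isogenic wild type in SCF plus FLT3L, but yield fewer cells than wild type with IL-3. Laboratories differ in their results, so such comparisons call for checking one's own lines in both media.

In this test, every plate receives the same cells and cytokines, so neither mutant signaling nor starting progenitor composition can explain the gap. Read the counts at face value, keep the cultures in the old incubator, and have the new one serviced.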